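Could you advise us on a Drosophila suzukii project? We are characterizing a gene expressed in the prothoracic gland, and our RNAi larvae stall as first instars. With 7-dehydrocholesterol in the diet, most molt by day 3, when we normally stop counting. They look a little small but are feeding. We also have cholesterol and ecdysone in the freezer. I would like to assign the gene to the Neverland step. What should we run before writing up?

The customary test, more molting than on solvent, is misleading because extra sterol can coax one molt from a broadly weakened pathway. Run all three compounds and solvent, adding late intermediates if obtainable, and record the furthest instar just before your controls pupariate. Using third-instar fractions, calculate (precursor − solvent)/(ecdysone − solvent), provided ecdysone rescues well. Normal development on cholesterol suggests a supply defect. A jump to about one at 7-dehydrocholesterol supports your assignment, whereas progressively better rescue suggests pathway-wide weakness. These patterns come from a few melanogaster knockdowns, so check enzyme transcripts in your ring glands.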